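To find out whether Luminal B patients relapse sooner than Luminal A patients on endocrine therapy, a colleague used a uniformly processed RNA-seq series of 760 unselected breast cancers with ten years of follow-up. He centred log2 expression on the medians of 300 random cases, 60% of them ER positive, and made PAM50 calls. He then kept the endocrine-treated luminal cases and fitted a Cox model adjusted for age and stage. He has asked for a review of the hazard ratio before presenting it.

Breast cancer subtypes overlap, leaving many tumours almost equally correlated with two centroids, and the two luminal classes are no exception. Membership of his comparison groups therefore depends partly on the 300 cases he happened to select. Another equally large, ER-matched selection would relabel something like 5% of the series. The Cox confidence interval treats the labels as fixed and does not show this.

He should settle the labels before interpreting the model.

First, he should return to all 760 cancers and confirm that their hormone receptor and HER2 profile is representative. The luminal cases alone cannot supply a reference, because they lack major subtypes. His existing calls will do as the preliminary classification, since 300 cases comfortably exceeds the minimum of 50–100.

Next comes the essential change. Using the entire series, he should find m(g,k), the mean original log2 expression of gene g in preliminary subtype k, and calculate r(g) = [m(g,1) + … + m(g,K)] / K across the K subtypes. Normal-like should be dropped from the sum and from K if it is rare or sometimes absent. These means scarcely move when a few cases trade places, and the unweighted average denies the abundant luminal tumours extra influence.

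He should then subtract r(g) from the original log2 values and reassign everyone by highest Spearman correlation. Only after that should he select the treated luminal patients and fit the model.

Finally, he should repeat the sequence from about ten starting subsets. Pairwise disagreement ought to be around 1%. He can report the range of hazard ratios across runs, flag patients who still switch or are nearly tied, and see whether the conclusion depends on them.

He should not assume that the survival difference will grow. Steadier labels need not be truer ones, and the evidence that they predict outcome better is limited and retrospective.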